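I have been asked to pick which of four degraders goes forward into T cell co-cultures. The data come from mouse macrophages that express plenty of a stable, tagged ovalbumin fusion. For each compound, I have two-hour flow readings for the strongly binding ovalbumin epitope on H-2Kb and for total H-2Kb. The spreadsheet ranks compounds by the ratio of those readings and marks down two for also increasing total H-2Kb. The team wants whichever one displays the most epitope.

These readings arise when a degrader turns hours of accumulated protein into a burst of peptides. Because peptide supply can limit class I export and stability, that burst can add H-2Kb to the surface. The ratio could therefore penalize our best compounds. I will rank on epitope signal minus stained antigen-free background, and list totals separately. Before calling anything nonspecific, I need H-2Db staining and treated parental cells. If only H-2Kb rises, and only with antigen present, extra peptide is the likely explanation. Evidence for such rises is narrow, so those controls must decide.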